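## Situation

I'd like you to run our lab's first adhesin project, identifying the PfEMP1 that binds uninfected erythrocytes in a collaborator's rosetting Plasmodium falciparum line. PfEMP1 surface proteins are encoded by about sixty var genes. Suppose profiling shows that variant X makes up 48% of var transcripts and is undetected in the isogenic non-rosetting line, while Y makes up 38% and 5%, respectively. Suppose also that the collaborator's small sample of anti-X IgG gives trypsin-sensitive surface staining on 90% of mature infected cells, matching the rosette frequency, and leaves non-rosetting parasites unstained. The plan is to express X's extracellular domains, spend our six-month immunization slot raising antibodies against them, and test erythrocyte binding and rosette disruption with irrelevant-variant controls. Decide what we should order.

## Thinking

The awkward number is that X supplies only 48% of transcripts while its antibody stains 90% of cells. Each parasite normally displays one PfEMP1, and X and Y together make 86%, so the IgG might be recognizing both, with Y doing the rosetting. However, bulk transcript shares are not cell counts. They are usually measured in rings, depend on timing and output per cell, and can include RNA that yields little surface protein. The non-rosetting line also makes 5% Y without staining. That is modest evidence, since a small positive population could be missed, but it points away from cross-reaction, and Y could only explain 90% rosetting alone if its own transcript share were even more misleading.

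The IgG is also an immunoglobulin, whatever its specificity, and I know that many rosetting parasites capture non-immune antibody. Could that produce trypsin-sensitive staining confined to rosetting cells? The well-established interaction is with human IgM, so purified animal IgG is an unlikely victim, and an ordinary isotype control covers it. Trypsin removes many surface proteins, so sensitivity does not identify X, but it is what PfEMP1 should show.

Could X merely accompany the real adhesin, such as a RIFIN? It could, and the nearest candidate for that adhesin is Y. I have treated X and Y as belonging to different cells, yet one PfEMP1 per cell is only the usual rule and has not been established in this line. Two transcripts at similar abundance, with one product on nearly every cell, is just what a population expressing both would give. Selecting for rosettes made by Y would then bring X along. Anti-X would stain 90% of cells, lose its signal after trypsin and spare the control line, even if X had no part in adhesion.

Nor does Y's presence in the non-rosetting line clear it. A 5% share could come from a small minority of cells, and its rise to 38% follows the phenotype. Co-display is unproven and X may still be the adhesin, but these observations cannot choose between them. If we make only X reagents and the functional tests are negative, we face another immunization campaign.

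Order the N-terminal NTS-DBLα domains of both variants now, since that region usually carries rosetting activity, and raise IgG against each in separate animals during the one slot. Test both proteins for erythrocyte binding and both antibodies for rosette disruption, keeping your irrelevant-variant controls. Let those results name the adhesin, with Y's surface display confirmed by its new antibody.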